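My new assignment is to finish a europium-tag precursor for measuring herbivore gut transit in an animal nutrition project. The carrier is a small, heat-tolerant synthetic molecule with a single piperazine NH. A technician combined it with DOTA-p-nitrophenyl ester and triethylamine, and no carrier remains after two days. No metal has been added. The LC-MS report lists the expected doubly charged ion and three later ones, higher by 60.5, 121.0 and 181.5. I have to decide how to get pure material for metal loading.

The even spacing of 60.5 is what catches my eye. At charge two it means 121 Da per step, the increment for a p-nitrophenyl group, and three steps match the three acids left on DOTA. I am probably looking at esters of the correct conjugate. That assignment is an inference, but I can test the useful part of it, because these adducts should revert to product on heating.

If I simply cut out the first peak, I forfeit all the carrier tied up in the other three. Instead, I will set the reaction as it stands in a 70 °C block and stir for three hours. Evaporating now would strip the triethylamine and likely slow things down. I would never treat an antibody this way, but this carrier tolerates heat, and a trial aliquot will show whether it also tolerates warm base.

Afterward, the lowest-mass peak should have grown at the expense of the rest. Any survivors mean more time, checked each hour and abandoned if the carrier deteriorates. Then I can cool, evaporate, purify by reversed-phase HPLC and freeze-dry the clean, metal-free fractions for europium loading.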